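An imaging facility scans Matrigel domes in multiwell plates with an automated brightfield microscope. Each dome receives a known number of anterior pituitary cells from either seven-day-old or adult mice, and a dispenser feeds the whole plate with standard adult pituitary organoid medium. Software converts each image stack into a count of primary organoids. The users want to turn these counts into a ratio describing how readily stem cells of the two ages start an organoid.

Suppose a dome receives N cells, of which a fraction s are SOX2-positive. Each of these founds an organoid with probability p, which depends on age and medium. The expected count is

C = N × s × p(age, medium).

Measuring s in each starting suspension gives p = C ÷ (N × s). The desired ratio is therefore

R = p(neonate, medium) ÷ p(adult, medium).

A shared medium cancels only if it scales both probabilities equally. Factor-rich adult medium selectively depresses the numerator, concealing the neonatal advantage however accurately the microscope counts.

Medium must therefore vary within preparations. Split at least three per age between complete medium and base supplemented with just RSPO1, EGF, SB202190 and cholera toxin at the usual doses. Use 10,000 cells per dome and identical feeding and scanning times. Fit the age-by-medium interaction, allowing for shared preparations.

Report R and C ÷ N primarily from reduced medium, after verifying that the numerator rose and the denominator held steady. Expect R around ten, although this figure is thinly supported and medium-dependent.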